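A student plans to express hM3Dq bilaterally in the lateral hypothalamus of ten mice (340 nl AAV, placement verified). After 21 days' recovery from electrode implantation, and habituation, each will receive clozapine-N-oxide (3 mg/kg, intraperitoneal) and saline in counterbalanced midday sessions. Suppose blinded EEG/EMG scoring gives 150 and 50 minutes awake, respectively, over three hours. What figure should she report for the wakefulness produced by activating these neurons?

EEG and EMG register cortical state and muscle tone, whatever their cause. Handling and injection wake a mouse briefly, but both sessions include them, and 50 minutes awake out of 180 is reasonable for midday. The comparison therefore isolates the effect of giving clozapine-N-oxide to these animals, and the question is how much of that could arise without the receptor.

Some clozapine-N-oxide is converted to clozapine, which acts on endogenous receptors, and saline does not control for this. To explain the result, however, the drug alone would have to triple waking during the rest phase. At 3 mg/kg, the expected off-target effects are modest changes in sleep structure, such as less REM sleep or altered bout lengths, with any sedation working against the observed increase. Mice lacking hM3Dq would most likely stay near 50 minutes under either injection, differing by perhaps 10 to 20 minutes as a rough estimate. That could adjust the figure but would not account for 100 minutes.

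A drug could also distort the EEG so that sleep is scored as waking. This would require both a wake-like cortical trace and sustained neck muscle tone for well over an hour, which is implausible at this dose. Genuine arousal is much the simpler reading for a region rich in wake-promoting neurons.

She should report about 100 additional minutes of wakefulness over three hours, a rise from 50 to 150 minutes, or from 28% to 83% of the recording, with a confidence interval from the ten paired differences. It should be described as the effect of clozapine-N-oxide relative to saline in hM3Dq-expressing mice, and it is reasonably attributed to activating the transduced neurons. A control-virus group given the same dose would formally confirm that attribution, but is unlikely to change the figure much.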